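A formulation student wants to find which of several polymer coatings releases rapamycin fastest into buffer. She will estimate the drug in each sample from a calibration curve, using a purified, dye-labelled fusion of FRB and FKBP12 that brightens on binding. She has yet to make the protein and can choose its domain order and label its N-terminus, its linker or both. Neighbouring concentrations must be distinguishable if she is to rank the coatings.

**Which construct should she calibrate?**

She should use one ATTO520 in a short N-terminal tag, followed by a flexible spacer, FRB, an unlabelled linker and FKBP12. With a single N-terminal dye, this order responds more than the reverse, and ATTO520 outperforms tetramethylrhodamine and ATTO590.

**Would a second dye in the linker separate her standards better?**

It would shrink the fold change over which they are spread. Although double labelling can help antibody sensors, it lowers the response of this purified fusion in buffer. What counts is fluorescence with rapamycin divided by fluorescence without it, and at the same relative noise a smaller ratio makes similar coatings harder to tell apart.

**What range should she plan around?**

She should expect only about 1.5-fold brightening, because most quenching survives binding. She can check this with 0.5 nM sensor and 1 µM rapamycin against solvent alone, at 25 °C in phosphate-buffered saline with Tween 20 and 1% bovine serum albumin. She should then run her standards and release samples with that same single-dye, FRB-first sensor.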